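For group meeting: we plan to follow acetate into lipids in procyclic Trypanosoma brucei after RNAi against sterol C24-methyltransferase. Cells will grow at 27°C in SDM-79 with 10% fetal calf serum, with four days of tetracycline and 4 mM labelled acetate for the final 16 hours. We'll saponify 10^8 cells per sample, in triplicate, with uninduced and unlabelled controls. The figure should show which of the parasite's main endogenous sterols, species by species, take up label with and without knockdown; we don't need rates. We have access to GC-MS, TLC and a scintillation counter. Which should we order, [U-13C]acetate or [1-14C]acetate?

Our figure has to attach label to individual sterols, so we should start with what each instrument can separate. Radiolabelled acetate followed by TLC and counting is very sensitive, but ordinary silica mostly resolves lipid classes. The parasite's ergosta and cholesta sterols would run largely together, along with serum cholesterol. Knockdown could replace one set of products with another while barely changing the counts in that band. Silver nitrate plates would help with double bonds, but would hardly give us clean species assignments. GC-MS supplies identity and labelling for each peak together.

The strongest objection to carbon-13 is dilution. Procyclics can feed leucine into sterol synthesis through HMG-CoA, and they make their own acetate from threonine and glucose, all available in SDM-79. We therefore shouldn't expect the heavy labelling seen in cells that build sterols mainly from supplied acetate. However, 4 mM is a substantial supply, and sixteen hours allows roughly a doubling in healthy cells. Each sterol also draws on many acetyl units, so even a few percent enrichment in the precursor should noticeably raise M+2 and heavier ions above our unlabelled controls. Since we don't need rates, modest incorporation will do.

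Could serum cholesterol swamp that signal? It will be a large unlabelled peak, but it separates from most endogenous sterols by retention time and from near neighbours by mass. With 10^8 cells, we should have ample material for the main species. Nor does the knockdown remove the route for label entry. The methyltransferase adds a carbon from S-adenosylmethionine after the skeleton is built, so accumulating cholesta sterols should still carry acetate carbon. Slower growth could reduce their labelling, but our uninduced comparison is about which species acquire it.

We'll order [U-13C]acetate and run the experiment as planned, reading each sterol's isotope envelope by GC-MS against its unlabelled counterpart. We're fairly confident that the major newly made species will be detectably labelled, and radioactivity would not give us the resolution this figure needs.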